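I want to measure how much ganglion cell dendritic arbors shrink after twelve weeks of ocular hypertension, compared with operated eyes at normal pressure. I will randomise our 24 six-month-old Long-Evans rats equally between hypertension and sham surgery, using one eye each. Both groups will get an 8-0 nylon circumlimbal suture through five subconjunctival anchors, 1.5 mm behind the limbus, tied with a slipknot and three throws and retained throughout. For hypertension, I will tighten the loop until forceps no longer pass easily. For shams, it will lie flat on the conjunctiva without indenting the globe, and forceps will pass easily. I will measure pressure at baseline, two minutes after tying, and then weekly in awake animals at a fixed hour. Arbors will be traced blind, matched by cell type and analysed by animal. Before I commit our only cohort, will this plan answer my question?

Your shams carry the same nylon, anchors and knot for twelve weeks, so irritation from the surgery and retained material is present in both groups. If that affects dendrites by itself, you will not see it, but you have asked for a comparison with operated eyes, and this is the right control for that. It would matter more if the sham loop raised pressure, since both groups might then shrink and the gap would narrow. The fit you describe sounds harmless, and only the experimental record in rats tells against it. A retained loop lying flat without indentation commonly produces sustained hypertension after about a month, including in fully grown animals. That record is small and does not explain why the loop seems to tighten, but the same fit can be used deliberately to raise pressure gradually. Neither passing forceps nor a normal reading at two minutes distinguishes it from a safe sham. The sign would be an upward drift in weekly readings around weeks three to five, by which time many of your twelve controls might be unusable.

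As it stands, the plan risks comparing two hypertensive groups. Tie the sham sutures very loosely instead, so that the segments between anchors stand visibly clear of the conjunctiva after all three throws. Even then a few eyes may drift upwards, so decide in advance that a sham counts as normotensive only if four fifths of its readings stay under 20 mmHg, and report those that fail. That gives you a much better prospect of reaching week twelve with operated eyes at normal pressure.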